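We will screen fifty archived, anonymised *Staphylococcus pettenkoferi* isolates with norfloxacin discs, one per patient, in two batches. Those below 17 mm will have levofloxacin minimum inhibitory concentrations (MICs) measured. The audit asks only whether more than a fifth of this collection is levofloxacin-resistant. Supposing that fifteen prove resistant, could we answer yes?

**Comments:** A cutoff shared across species can misclassify one whose normal values are unusual. That applies here: probably because this species typically gives about 36 mm, resistant isolates can pass at 22–25 mm. Anyone reporting on such an isolate would need its MIC.

But that error can only mislead this audit if it can reverse the answer. Fifteen confirmed isolates already make 30%, and any that escaped the screen would raise the figure. You could answer yes without retesting the passes.

1. Screen all fifty as drafted.
2. Measure levofloxacin MICs for those below 17 mm, counting values above 1 mg/L as resistant.
3. If fifteen qualify, report that at least 30% of the collection is resistant.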